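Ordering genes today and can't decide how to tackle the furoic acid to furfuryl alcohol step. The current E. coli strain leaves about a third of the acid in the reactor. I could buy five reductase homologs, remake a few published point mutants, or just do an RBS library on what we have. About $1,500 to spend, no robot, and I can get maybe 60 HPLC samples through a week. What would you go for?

I'd buy the homologs. Assuming this is a carboxylic acid reductase, activity on furoic acid varies between enzymes, and five candidates suit your HPLC capacity. Published mutants often fail to transfer between substrates, while an RBS library would take weeks to screen.

Get the quote first, because these genes are about 3.5 kb each and five could exceed $1,500. Three diverse ones would still be worthwhile, and Addgene may have some more cheaply. The enzymes from Nocardia iowensis, Mycobacterium marinum and Segniliparus rugosus are sensible starting points. Keep the vector and RBS constant, and coexpress a phosphopantetheinyl transferase such as Sfp, which they need for activity. If your strain lacks one, add that first.

Screen in triplicate beside your current enzyme, inducing at 20 to 25 °C and using the reactor's acid loading. Six strains at two time points makes 36 samples, leaving room for standards and repeats. Sample once early for rate and once at the end for titer, and check the soluble fractions on a gel.

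Leftover acid can also mean too much activity, since furfural made faster than it is cleared can harm cells or be oxidized back to acid. Flasks may hide this, so try both the best producer and, as a hedge, the slowest enzyme that keeps normal growth and roughly your current titer in the reactor. Judge speed by NADPH oxidation at low and high acid concentrations, and confirm the winner in fed-batch.

While the genes ship, try three inducer levels on the current strain, including a lower one in the reactor. Better growth and conversion there would suggest furfural overload. If conversion shifts either way with soluble enzyme, four to six designed RBS variants are a cheap next step, and they're also my fallback if no homolog wins. I'd choose the point mutants only if their activity is known on furoic acid or a close relative.

Look at the reactor time course as well. Steady but slow conversion with healthy growth supports a faster enzyme. If it stops when glucose runs out, keep a slow feed going, since the reduction needs ATP and NADPH. If furfural accumulates, overexpress an aldehyde reductase such as FucO, which uses NADH and spares NADPH. If it stalls with glucose present and no furfural, hold the pH near 7 and feed the neutralized acid gradually to ease toxicity.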